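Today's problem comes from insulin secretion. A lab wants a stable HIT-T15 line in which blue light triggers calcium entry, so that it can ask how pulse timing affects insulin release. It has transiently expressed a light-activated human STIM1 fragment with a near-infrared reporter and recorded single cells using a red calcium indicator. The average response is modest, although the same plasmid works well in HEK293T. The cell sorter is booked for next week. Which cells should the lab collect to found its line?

Your instinct is probably to collect the brightest. But this fragment conducts no calcium itself. It opens the cell's own Orai channels, and in HIT-T15, more actuator can mean a smaller response. A bright gate could fill your line with poor responders, and you might then conclude that calcium pulses hardly affect secretion. HEK293T gives no warning, because nearly every expressing cell responds there.

So choose the construct and the gate from the recordings.

First, outline cells across the whole expression range, keeping the barely positive ones and those that did nothing.

Second, take F0 before any activating light. The red indicator helps here, since the ultraviolet used for Fura-2 can activate a LOV2-based actuator.

Third, calculate (F − F0)/F0 at one fixed time. Start near 100 seconds and adjust from your traces.

Fourth, and this matters most, plot response against reporter brightness. Inspect the shape and test the correlation two-sided. In these cells, expect a downward slope.

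Fifth, plot resting signal against brightness, because a high F0 shrinks a normalized response. Check separately for leak by looking for nuclear NFAT in cells fixed in darkness.

Sixth, if responses fall, put the actuator and human Orai1 on one transcript and compare it with the actuator alone. Keep both parts from the same species. You want bright cells to recover, leaving responses largely independent of expression. A flat plot counts as success.

Now you can sort. Use the paired construct at modest expression, or, if your secretion question concerns native Orai, collect dim cells carrying only the actuator. Recheck responses after expansion.

Why the decline happens is untested. Excess actuator might interfere with scarce channels, or dark activity might inactivate them. The evidence also comes from just one line, so let your own plot set the gate.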